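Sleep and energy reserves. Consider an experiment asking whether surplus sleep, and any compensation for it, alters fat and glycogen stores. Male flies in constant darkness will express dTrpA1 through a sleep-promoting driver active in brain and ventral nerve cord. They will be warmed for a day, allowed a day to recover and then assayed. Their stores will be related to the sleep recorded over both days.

Later wakefulness need not be compensation. For one driver or more, such males keep their induced sleep but lose the subsequent drop when tsh-Gal80 suppresses cord expression. Parental controls cannot expose this dependence.

Run flies with and without tsh-Gal80, each with parental controls, through successive days at 22°C, 29°C and 22°C. Verify suppression with GFP. Compare baseline-corrected sleep effects for each phase, and collect flies for assay after each. If induction is similar and the drop diminishes, use the Gal80 flies to relate stores to induced sleep, and do not describe the original drop as repayment.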